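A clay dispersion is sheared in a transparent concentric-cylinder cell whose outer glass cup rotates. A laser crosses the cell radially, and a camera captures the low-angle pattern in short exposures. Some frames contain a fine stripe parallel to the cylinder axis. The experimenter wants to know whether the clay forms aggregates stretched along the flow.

For weak scattering, intensities approximately add: I(φ, α) ≈ S(φ) + G(φ, α), where φ is azimuth, α is cup angle, S comes from clay, and G comes from glass and optics. Either term can contain a stripe, even between crossed polarizers, so I alone cannot identify aggregates.

Removing the sample isolates G, but only at that α. It follows that blanks need several cup angles at matching settings, and subtracting just one is unreliable. Only these blanks show whether your cell is affected. If their stripes survive cleaning, omit those sectors from every frame before analyzing azimuthal intensity.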